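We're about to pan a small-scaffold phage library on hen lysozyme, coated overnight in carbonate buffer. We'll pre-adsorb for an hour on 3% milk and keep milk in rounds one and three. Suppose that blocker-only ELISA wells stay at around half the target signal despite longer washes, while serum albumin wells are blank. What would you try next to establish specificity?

Signal on the very mixture that you subtracted against would suggest that the subtraction was incomplete. When a mixture holds a protein shaped like the target, clones recognising both may escape removal, perhaps because other components partly cover it. Washing won't reliably separate them out, since their binding is real.

In milk, that protein is α-lactalbumin. Blank albumin wells argue against general stickiness, but dismissing the background as noise could leave you calling a dual binder specific.

Put purified bovine α-lactalbumin at the head of your controls, because clones can bind it as tightly as lysozyme despite all that milk. Record whether it is calcium-depleted. Titrate each clone against both proteins, twofold from 0.08 to 10 µM, with matching orientation and fitting, and include the parent scaffold. If Kd(α-lactalbumin)/Kd(lysozyme) is around one, consider switching blocker and counter-selecting on the purified homologue, then remeasure.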